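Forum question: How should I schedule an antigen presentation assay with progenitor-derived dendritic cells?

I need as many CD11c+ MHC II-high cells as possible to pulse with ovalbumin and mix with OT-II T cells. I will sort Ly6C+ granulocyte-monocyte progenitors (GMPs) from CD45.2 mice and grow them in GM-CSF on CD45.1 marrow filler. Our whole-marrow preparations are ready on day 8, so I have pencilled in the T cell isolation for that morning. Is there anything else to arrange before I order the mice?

Best answer: Your starting cells are Ly6C+ GMPs, and their dendritic cell (DC) output peaks after the second week. Move the T cell isolation into week three. The familiar day 6–9 harvest mainly catches DCs from monocyte-dendritic cell progenitors, which peak by about day 7. Your cells appear to pass through monocyte progenitor and MHC II-intermediate stages first, so waiting until day 10 will not be enough.

Seed 500–1,000 progenitors with 50,000 filler cells per well in 48-well plates, and plan for 21 days. Replace half the medium with fresh GM-CSF medium every three to four days.

Days 16–21 are a reasonable booking, but the timing comes from one laboratory. If you can, run a pilot and count replicate wells on days 7, 14, 17 and 21. Choose the day that maximizes live cells × CD45.2 fraction × DC fraction among CD45.2 cells.

At harvest, pipette gently, leaving adherent macrophages behind. Sort live CD45.2+ CD11c+ MHC II-high cells. Most should be CD32b-positive, provided your CD16/32 block does not mask the stain.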